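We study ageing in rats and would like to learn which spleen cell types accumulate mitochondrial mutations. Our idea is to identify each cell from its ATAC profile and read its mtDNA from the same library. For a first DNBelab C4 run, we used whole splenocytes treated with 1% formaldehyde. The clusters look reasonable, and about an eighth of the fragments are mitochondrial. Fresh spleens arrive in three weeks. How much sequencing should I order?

Change your fixative to cold methanol before placing the order. Formaldehyde works on 10x but carries over badly to C4, where its protein–DNA crosslinks are suspected of blocking amplification. Extra sequencing cannot recover molecules that never entered the library. With methanol, something like half your fragments could be mitochondrial, and transcription start site enrichment should improve. That expectation rests on little evidence, so try both fixatives on a spare rat spleen.

Set the centrifuge to 4°C and 5 minutes throughout.

1. Take up the washed splenocytes in 1 mL of precooled absolute methanol, and hold them on ice for 10 minutes.
2. Collect them at 300 × g, ease them into 1 mL of cold PBS, and repeat the spin.
3. Give them 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Leave out digitonin and Tween-20.
4. Dilute with 1 mL of wash buffer, which is the same mixture at pH 7.4 lacking NP-40. Collect at 400 × g and do two further washes.
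5. Transfer to PBS with 1% BSA, count by DAPI, and begin tagmentation.

Include two controls. Mixed human and mouse cells reveal leakage, and you should aim for mitochondrial contamination below 1% with roughly 2% of droplets containing both species. Ordinary nuclei, sequenced equally deeply, test chromatin quality. Look for aggregate peaks correlating at around 0.9 and about 30% of insertions in peaks.

Now size the order. Map the pilot to a rat reference with nuclear copies of mtDNA masked, and calculate:

Mapped read pairs per cell = target depth × mitochondrial genome length / (mtDNA fraction × usable bases per pair × nonduplicate fraction).

Use about 16,300 bases for the rat, and make sure several thousand unique nuclear fragments remain per cell for clustering. Very rare mutations will still need a sensitive independent assay, since Sanger sequencing cannot detect them.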